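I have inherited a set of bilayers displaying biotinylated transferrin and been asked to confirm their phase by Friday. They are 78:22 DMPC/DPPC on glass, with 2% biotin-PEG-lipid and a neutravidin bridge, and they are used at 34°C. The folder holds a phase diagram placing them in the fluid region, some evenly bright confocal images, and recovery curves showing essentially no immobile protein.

What do these files establish? The recovery tells me there is a continuous fluid path. The diagram tells me about lipids with nothing attached. With only a few degrees of margin, bound neutravidin could have induced gel patches that the confocal cannot resolve and the anchors simply bypass.

My first booking should therefore be the atomic force microscope. I'll hold a fresh bilayer at 34°C, scan 3 µm squares, inject our normal amount of neutravidin, wait an hour and scan again. Any new patches might be protein clumps, so I'll see whether they melt away and return on cooling.

I also need a yardstick for speed. Pure DMPC at 34°C should serve, with the same glass, anchor content and protein brightness. A quick, uniform circular bleach gives D = 0.224w²/t from the radius w and half-time t. If our mixture is consistently slower despite recovering fully, I'll suspect obstacles.

Matching diffusion and no new patches would support one fluid phase. Patches with slowing would mean probable gel within connected fluid. I should keep the word "probable", as neither measurement identifies gel directly.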